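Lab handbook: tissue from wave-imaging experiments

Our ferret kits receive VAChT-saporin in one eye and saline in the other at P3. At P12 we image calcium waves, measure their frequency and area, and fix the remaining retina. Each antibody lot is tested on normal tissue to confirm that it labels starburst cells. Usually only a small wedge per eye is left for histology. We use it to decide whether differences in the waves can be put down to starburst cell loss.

Survey every retinal layer, and count horizontal cells, before attributing anything to starburst loss. The lot test shows binding in fixed tissue only. In a living eye, the conjugate can remove horizontal cells as thoroughly as starburst cells, although photoreceptors appear normal and most ganglion cells remain.

1. Section the P12 wedges vertically, at the same eccentricity in both eyes. This exposes the whole depth, stretches scarce tissue across several stains and avoids regional differences in density.

2. Stain first for ChAT, second for calretinin and third for Brn3a. Never drop calretinin, because it is the only one of these that shows A- and B-type horizontal cells.

3. Record cells per millimeter for each class, using location and shape. Horizontal cells line the outer side of the inner nuclear layer. Calretinin also labels some ganglion cells, so a combined total could conceal their disappearance.

4. Measure retinal thickness with DAPI, because thinning can flag damage that the markers miss.

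5. Work out loss as 1 − (toxin-eye density / saline-eye density), and compare every class with starburst cells. Use the kit as the replicate, since its sections are not independent. Give intervals, because with few animals a loss of around a quarter can escape significance.

6. Repeat any unexpected finding with a second marker, since a surviving cell may simply express less protein. Calbindin serves for A-type horizontal cells, provided you count the amacrine cells it labels separately.

7. Word the conclusion to fit the counts. If another class is substantially depleted, or horizontal cells were not counted, write that the treatment altered waves and that the starburst contribution is unresolved. Settling it takes an independent, more selective approach.

The evidence for horizontal cell loss is slim, and neither its mechanism nor its effect on waves is established. Repeat this survey whenever the conjugate, regimen, age or species changes.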